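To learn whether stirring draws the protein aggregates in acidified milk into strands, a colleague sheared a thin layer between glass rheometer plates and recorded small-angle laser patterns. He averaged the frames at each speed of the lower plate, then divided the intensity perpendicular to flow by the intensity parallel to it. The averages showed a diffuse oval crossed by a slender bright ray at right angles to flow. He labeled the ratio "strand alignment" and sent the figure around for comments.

The ratio depends heavily on that ray, and nothing yet shows that it comes from the milk. Plates and optics can cast the same feature, inflating apparent alignment and covering weaker scattering. Crossed polarizers would not guarantee its removal, and averaging conceals whether it flashes at particular plate angles. I would ask for the following work, of which the first step matters most.

1. Record the fixture without milk at several lower-plate angles around a full turn, and preferably at several upper-plate angles. Match the original beam position, polarizer arrangement, exposure and gain. The beam samples a small patch of glass, so one blank can look perfect while the next is streaked.
2. If any blank contains the ray, clean the plates and optics, then repeat the blanks and measurement.
3. Mask artifacts that remain. Set the sector widths from the blanks, use them at every speed, and treat the pixels as missing, never as zero. Subtracting one blank cannot reliably correct something that varies with rotation. If the mask covers the perpendicular direction, drop the original ratio.
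4. Compute intensity against azimuth in a fixed q band outside the beam stop. Use q = (4π/λ)sin(θ/2) and θ = arctan(r/L), where λ is the wavelength, r the distance from the beam center and L the sample-to-screen distance.
5. Give peak angles only if all peaks are reproducibly identifiable, opposite ones are about 180° apart, and slightly changing the mask barely moves them. Report hidden peaks as unresolved.
6. State the control, confirmed artifacts and excluded sectors in the caption. Without blanks, state that the ray's source is unknown.

Evidence for this artifact is qualitative and limited, so only his own blanks can show whether it affects this instrument. A ray that is absent from all of them, survives cleaning and reloading, and responds reproducibly to shear should stay unmasked. It would support oriented micron-scale structure, although alignment of the constituent particles would need birefringence or X-ray evidence.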